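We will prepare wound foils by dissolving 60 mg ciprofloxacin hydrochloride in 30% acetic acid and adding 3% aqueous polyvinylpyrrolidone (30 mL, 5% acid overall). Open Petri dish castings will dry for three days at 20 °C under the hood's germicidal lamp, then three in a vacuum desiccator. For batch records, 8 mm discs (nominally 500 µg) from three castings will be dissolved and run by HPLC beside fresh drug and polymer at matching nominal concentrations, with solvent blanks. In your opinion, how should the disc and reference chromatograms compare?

HPLC responds to each absorbing species it separates, so unchanged drug would give matching ciprofloxacin peaks in disc and reference. Acetic acid and polyvinylpyrrolidone are unlikely to alter that, since ciprofloxacin is stable in mild acid at 20 °C and any salt or hydrogen-bonded complex dissociates on dissolution.

The germicidal lamp is the real concern. Ciprofloxacin absorbs at 254 nm and photodegrades, including through piperazine cleavage and defluorination. At roughly 0.1 mW/cm², three days delivers about 25 J/cm², or around 20 photons per drug molecule. Even a quantum yield of 0.1 to 1% would convert roughly 2 to 20%. Acidity and self-shielding limit the damage, but the wet casting keeps bringing fresh drug to the surface.

I would expect the discs to show a ciprofloxacin peak at the same retention time, probably still dominant but reduced, plus photoproduct peaks absent from the fresh reference and blanks. The extent needs measuring. Uneven foil thickness also changes peak area, so the new peaks are your better evidence, and you should check peak purity for coeluting products. Sterilise the hood beforehand, dry the foils in darkness with the lamp off, and compare one irradiated casting. The protected discs should closely match your reference.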